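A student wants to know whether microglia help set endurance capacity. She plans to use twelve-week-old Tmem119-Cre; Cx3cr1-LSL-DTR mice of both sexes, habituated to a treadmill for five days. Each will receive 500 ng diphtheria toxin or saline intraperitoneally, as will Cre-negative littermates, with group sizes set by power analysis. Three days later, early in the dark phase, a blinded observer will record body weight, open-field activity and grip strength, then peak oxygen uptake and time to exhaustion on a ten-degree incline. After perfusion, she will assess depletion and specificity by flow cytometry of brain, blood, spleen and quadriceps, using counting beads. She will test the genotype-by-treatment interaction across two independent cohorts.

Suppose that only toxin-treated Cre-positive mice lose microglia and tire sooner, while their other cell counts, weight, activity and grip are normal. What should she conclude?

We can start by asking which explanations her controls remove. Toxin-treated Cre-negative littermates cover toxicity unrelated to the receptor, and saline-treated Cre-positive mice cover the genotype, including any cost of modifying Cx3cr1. What remains is the assumption that only microglia express both Tmem119 and Cx3cr1. It feels safe because Tmem119 is a standard marker for telling microglia from other macrophages, the second gene narrows the target further, and three peripheral tissues look normal. Yet a marker that distinguishes cells within the brain need not be unique across the body. Since she measures oxygen uptake and endurance, does the assumption hold in the lung?

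Reasoning only raises that question, and the answer comes from a small amount of experimental evidence in these mice. Lung interstitial macrophages express both genes and are depleted by about 50 ng of toxin, which spares microglia, blood monocytes and splenic macrophages. Her 500 ng very likely removes them too. We don't know whether that shortens a run, but it would produce the same interaction if it did.

She should conclude only that receptor-dependent ablation reduces endurance. Next she should count lung interstitial macrophages on days one and three, and run a 50 ng group with confirmed lung depletion and intact microglia. If those mice also tire early, microglial loss is unlikely to be the whole explanation.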